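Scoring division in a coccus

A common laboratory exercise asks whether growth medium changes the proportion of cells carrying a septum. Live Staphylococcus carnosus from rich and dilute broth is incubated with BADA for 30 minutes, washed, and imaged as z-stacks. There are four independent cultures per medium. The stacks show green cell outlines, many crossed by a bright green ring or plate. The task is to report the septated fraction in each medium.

Score the septa directly in the green channel, using one written rule for both media. A suitable rule counts a cell as septated when an internal ring, a pair of opposing ingrowths, or a complete plate appears in adjacent optical sections.

Such scoring fails when a probe leaves the cross-wall unmarked. That happens in live Deinococcus radiodurans, where a half-hour BADA pulse outlines the cell but leaves growing septa essentially dark, so a membrane stain is needed to find them. Here the bright rings and plates show that the septa incorporate the dye. The existing stacks are suitable for the ordinary analysis.

1. Conceal the sample names so that the scorer does not know the medium.
2. Choose fields by a fixed pattern, and apply the same background correction and display settings throughout.
3. Exclude cells cut by the image border, incompletely covered by the stack, or buried in clumps. Decide beforehand when separating sisters count as two cells.
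4. Examine every section through each remaining cell. A septum seen from the side looks like a line, whereas one seen face on looks like a ring or disc.
5. For each culture, calculate f = septated cells / all scored cells. About 200 cells per culture keeps the counting standard error, √(f(1 − f)/n), below four percentage points.
6. Have a second person score some of the same fields, and settle any systematic disagreement about the rule.
7. Plot the four fractions for each medium. Report the difference between their means with a confidence interval, such as a Welch interval, treating cultures as the replicates.

Interpret the result as the share of cells with a visible septum at sampling. A larger share can mean that septation occupies more of the cycle, so consult growth curves before claiming that either population divides faster.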